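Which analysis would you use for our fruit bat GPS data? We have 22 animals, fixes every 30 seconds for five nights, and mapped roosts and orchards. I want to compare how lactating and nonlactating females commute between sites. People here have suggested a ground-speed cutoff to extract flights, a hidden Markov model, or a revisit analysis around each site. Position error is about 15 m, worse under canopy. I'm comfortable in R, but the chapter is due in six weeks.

I'd use the revisit analysis, defining a commute as the track between leaving one mapped site and arriving at another. That gives you whole trips with origins and destinations, and should take a week or two.

- Remove fixes implying speeds above about 25 m/s, then buffer roosts and orchard polygons by 50 m.
- Extract visits with sf or recurse. Start with a five-minute minimum stay to exclude flyovers, and merge absences under two minutes to absorb canopy error.
- For each trip, calculate departure time after sunset, duration, distance and straightness. Count nightly roost returns too, since mothers may come back to nurse.
- Fit mixed models in glmmTMB with lactation as a fixed effect and bat as a random effect. With 22 animals, choose two or three main outcomes beforehand.

A speed cutoff around 2 to 3 m/s is useful for measuring flight time within trips, but alone it splits commutes at pauses and mistakes bad fixes for flights. A hidden Markov model in momentuHMM is better if you need to separate searching from commuting, though it could eat your writing time.

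Plot every night for three or four bats first. Long stops outside your polygons may be unmapped feeding trees or night roosts, which you should add as sites. Finally, rerun with 30 and 100 m buffers to check that your conclusions hold.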